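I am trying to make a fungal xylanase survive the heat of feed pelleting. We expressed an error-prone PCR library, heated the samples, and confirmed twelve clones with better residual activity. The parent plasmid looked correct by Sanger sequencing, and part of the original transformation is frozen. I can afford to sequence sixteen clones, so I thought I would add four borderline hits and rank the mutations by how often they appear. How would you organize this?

Each hit's sequence records what it inherited from its template molecule, what the polymerase added, and what your screen favored. Sanger sequencing can overlook template variants below roughly 15–20%, and an amplification or cloning bottleneck can make such a variant, or an early PCR error, dominant before screening. Its descendants gain different additional changes and look independent. Your ranking could therefore put a neutral mutation first. How often this happens is uncertain, so check your own library.

1. Spend the four spare slots on unscreened clones. This is the change that matters most. Plate some frozen transformation with selection only for the plasmid, pick without regard to activity, and keep the remaining stock. Rereading the parent plasmid cannot replace this.

2. Sequence these with the twelve confirmed hits. Tabulate every change and count identical hits once. Include silent changes, since one that always travels with a substitution suggests a common ancestor.

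3. Mark mutations present in both groups as probable background. Estimate each starting frequency, f, from the unscreened clones. A neutral mutation appears in all k hits with probability f^k, so one starting at 90% reaches all twelve about 28% of the time.

4. Decide whether to sequence further. The chance of seeing a variant among n clones is 1 − (1 − f)^n. Four give you 94% for a variant in half the library, but only 59% for one in a fifth. You will need more before claiming enrichment.

5. Rank the remaining mutations, favoring different substitutions that cluster in one region or make a similar chemical change.

6. Build each candidate, and any shared substitution, singly into a clonally purified, verified parent. Measure heat survival against that parent using fresh cells. If a candidate fails alone, try it with the shared change, because background can still influence function.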